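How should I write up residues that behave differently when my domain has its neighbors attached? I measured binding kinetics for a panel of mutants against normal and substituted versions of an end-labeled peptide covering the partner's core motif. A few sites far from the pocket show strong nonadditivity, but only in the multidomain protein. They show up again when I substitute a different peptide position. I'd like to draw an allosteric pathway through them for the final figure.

Hold the figure until you have tried a peptide with more of the partner's native sequence. Your two substitutions share one truncated backbone and one label, so their agreement cannot tell you whether those features matter. Couplings like yours can disappear with a longer ligand even though it binds about as tightly, which means a quick Kd check won't do either.

Rerun the interesting sites and a few quiet ones in both proteins. Each needs four dissociation constants, with on and off rates matched by conformation. Compute RT ln[(Kprotein mutant × Kpeptide mutant)/(Kwild type × Kdouble)], where negative means worse binding than additivity predicts. Then subtract the isolated value from the multidomain value at each length. Replicate, carry the errors through, and distrust differences smaller than about 0.2–0.3 kcal/mol.

Sites that still differ are reasonable candidates for a neighbor effect. Describe the others as peptide-specific, without declaring them artifacts. Too little is known to predict which yours will be. If you can't do more experiments, name the length and label in your conclusion and drop the residue-level pathway.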